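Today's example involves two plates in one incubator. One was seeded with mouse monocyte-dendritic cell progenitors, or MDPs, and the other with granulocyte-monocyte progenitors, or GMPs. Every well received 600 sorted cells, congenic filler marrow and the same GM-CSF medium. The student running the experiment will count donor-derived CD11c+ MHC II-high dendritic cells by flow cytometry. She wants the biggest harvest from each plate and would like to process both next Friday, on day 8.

Give each plate its own harvest date: about day 7 for the MDPs, and the third week for the GMPs. Identical medium does not put them on the same clock. GMP-derived dendritic cells peak after the second week, apparently because they develop through a series of intermediates. On Friday, she would see few of them and might wrongly decide that GMPs are poor producers. Waiting until Monday would still be too soon.

So she keeps the GMP plate for up to 21 days, changing half its GM-CSF medium every three or four days. Days 16–21 are a sensible target, although the evidence comes from just one lab. She can check by sampling replicate wells on days 7, 14, 17 and 21 and calculating live count times donor fraction times dendritic cell fraction among donor cells. The highest absolute number decides the date.

She then collects loose cells by gentle pipetting and sorts the live, donor-marked, CD11c+ MHC II-high population. Her early MDP harvest should be mostly CD32b-negative, and her late GMP harvest mostly CD32b-positive.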